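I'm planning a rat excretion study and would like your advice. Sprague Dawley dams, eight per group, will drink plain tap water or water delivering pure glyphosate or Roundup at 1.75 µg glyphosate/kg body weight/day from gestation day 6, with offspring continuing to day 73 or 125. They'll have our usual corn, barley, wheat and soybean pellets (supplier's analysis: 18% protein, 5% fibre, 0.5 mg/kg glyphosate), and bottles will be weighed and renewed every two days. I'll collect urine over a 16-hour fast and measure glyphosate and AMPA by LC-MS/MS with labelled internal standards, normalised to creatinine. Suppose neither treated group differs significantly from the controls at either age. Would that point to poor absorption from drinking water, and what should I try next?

Start by putting the two sources of glyphosate side by side. A rat eats roughly 60–100 g of pellets per kg of body weight daily, so feed at 0.5 mg/kg supplies about 30–50 µg/kg/day. Your water adds 1.75 µg/kg/day. Controls therefore already receive some 17 to 30 times the intended dose, and treatment raises total intake by only about 3–6%. Any residue in the tap water is probably minor: even 0.1 µg/L would supply only about 0.01 µg/kg/day.

Could the fast rescue the comparison, since food stops while dosed water may continue? It would help a little, but you collect from the start of the fast, while recently eaten feed is still passing through the gut. Absorption and excretion take many hours, so that urine will still mostly reflect feed, and fasting rats also tend to drink less. Even if the treatment's share doubled or tripled, it would be around 10–15%, against between-animal variation that could easily be 30% or more. With eight litters per group, you would need a difference of roughly 40–50% to detect it reliably. Labelled internal standards and creatinine correction cannot tell feed glyphosate from water glyphosate. AMPA won't help either, because rats convert very little glyphosate to it and the feed may contain its own.

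So a null result would not point to poor absorption. It is what you should expect even if glyphosate is absorbed just as well from water as from food, with readily measurable, similar levels in all three groups. Before starting, switch to a purified or verified low-residue diet, ideally below about 0.005 mg/kg, which contributes at most roughly 0.5 µg/kg/day. Assay each batch and the water, and put the dams on it well before dosing. If you must keep these pellets, dose with isotope-labelled glyphosate distinct from your internal standard, and measure its recovery in timed urine and faeces.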